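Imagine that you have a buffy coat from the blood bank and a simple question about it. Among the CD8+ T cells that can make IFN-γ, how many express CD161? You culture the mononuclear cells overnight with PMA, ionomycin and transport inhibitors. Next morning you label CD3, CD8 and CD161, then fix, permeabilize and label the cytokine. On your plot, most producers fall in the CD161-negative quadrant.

Notice that CD161 was labelled on intact cells after powerful stimulation. PMA/ionomycin removes much of it from the surface, apparently by internalization, so that plot undercounts positive cells. Instead, add anti-CD161 after permeabilization, with your cytokine antibody, for 30 minutes at 4°C. Clone DX12 has worked following Foxp3 buffers. Divide double-positive CD8+ T cells by all IFN-γ+ CD8+ T cells, and call the result surface plus intracellular CD161. Full recovery is unproven, so compare both staining orders against unstimulated cells from the same donor.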